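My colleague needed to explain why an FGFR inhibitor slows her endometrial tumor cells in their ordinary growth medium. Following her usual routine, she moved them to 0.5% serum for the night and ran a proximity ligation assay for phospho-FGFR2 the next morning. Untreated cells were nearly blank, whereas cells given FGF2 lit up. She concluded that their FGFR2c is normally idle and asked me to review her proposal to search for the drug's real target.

Calling the drug's effect off-target could send her after a protein that has nothing to do with it. She measured growth in full serum and phosphorylation after starvation, which can deplete the cells' own FGF2. Her bright control shows only that the receptor responds when ligand is supplied.

I advised postponing the search and repeating the assay after 16 hours in fresh 10% serum, with 0.5% as a side-by-side comparison. Each condition needs vehicle, FGF2 at 10 ng/mL, infigratinib at 300 nM, and the combination for the final half hour, with heparan sulfate at 5 µg/mL throughout. She should also stain unstimulated cells from both conditions for FGF2.

If ligand and inhibitor-sensitive puncta are plentiful only in full serum, FGFR2c remains a plausible target. Neutralizing FGF2 would then identify the ligand, and knocking it down would show whether the cells supply it.

I added that support for this effect is limited and findings elsewhere are mixed, since certain other cell types keep FGF signaling going without serum. Her paired staining will show how her own line behaves.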